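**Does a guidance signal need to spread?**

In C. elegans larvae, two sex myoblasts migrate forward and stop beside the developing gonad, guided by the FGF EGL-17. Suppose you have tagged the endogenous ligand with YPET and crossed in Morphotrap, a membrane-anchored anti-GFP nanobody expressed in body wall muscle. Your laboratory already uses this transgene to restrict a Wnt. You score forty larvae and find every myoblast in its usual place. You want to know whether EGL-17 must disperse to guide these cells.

Normal positions say nothing about dispersal until you have seen the ligand captured. Muscle Morphotrap works for Wnt yet collects no visible EGL-17::YPET, despite the compatible tag. The reason is unknown. Use the ligand's own receptor to make the muscle a sink instead.

1. Choose EGL-15(5A), the isoform that EGL-17 requires. The 5B isoform serves the other FGF, LET-756.
2. Build Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH. This places the receptor and a separately translated membrane marker in muscle, which normally accumulates no ligand.
3. Insert one copy at a safe harbour using Cas9 and a self-excising cassette. Cross in the tagged ligand and Phlh-8>2x mTurquoise2::PH, which outlines the myoblasts.
4. Confirm capture by spinning disk before interpreting any phenotype. Ligand should appear on muscles near the source only when the sink is present. Remove gut autofluorescence by subtracting a channel excited at 445 nm and collected near 642 nm. Capture is established for mNeonGreen-tagged ligand, so this step also checks your YPET version.
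5. Score both myoblasts after migration should have ended, staging by the gonad or vulva. Normal cells centre over the uterine cells and P6.p. Expect about half to be misplaced, mostly too far posteriorly.
6. Measure depletion in correctly positioned cells only, because distance from the source also affects uptake. Quantify ligand within each outline in a z-projection, ideally with a photon-counting camera. Compare sink and control animals at matched stages with a Mann–Whitney test, expecting reductions at both the one-cell and eight-cell stages.

Depletion is partial and little ligand can suffice, so successful cells do not show that dispersal is dispensable. Inspect the muscle too, since an intact receptor might signal or bind other ligands. A bystander sink cannot intercept ligands passed only through cell contacts. To abolish dispersal altogether, edit the locus to tether EGL-17 to the membrane.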